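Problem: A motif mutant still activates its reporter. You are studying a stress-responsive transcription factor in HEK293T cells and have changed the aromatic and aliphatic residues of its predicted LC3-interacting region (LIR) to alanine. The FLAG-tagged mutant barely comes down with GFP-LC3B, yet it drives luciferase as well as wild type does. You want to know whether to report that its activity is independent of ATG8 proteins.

The usual approach validates a double-alanine mutant against LC3B alone, which leaves five paralogs untested. The mutant may still bind most of them and function normally.

Remedy: Build a deletion of the core and its C-terminal flank, starting with positions −1 through +8, where the aromatic residue is 0. Spare localization signals. If the motif lies in a folded domain, perturb the ATG8 proteins instead.

Pull down wild type and both mutants with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, including GFP alone as a control. Divide recovered FLAG by its input and by recovered bait, then compare with wild type. Call a mutant binding-deficient only when every wild-type interaction is reproducibly and strongly reduced, and check that abundance, localization and turnover are normal.

Repeat the reporter assay with both mutants. If only the deletion loses activity, confirm that it still binds DNA and that depleting individual paralogs affects it less than wild type. Support for the deletion comes from one protein, so keep the alanine mutant if it passes the whole panel.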